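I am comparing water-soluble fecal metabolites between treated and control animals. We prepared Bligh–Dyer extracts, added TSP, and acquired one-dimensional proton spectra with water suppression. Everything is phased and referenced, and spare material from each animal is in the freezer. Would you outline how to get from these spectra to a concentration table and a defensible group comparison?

Most people would apply a linear baseline correction and integrate against TSP. However, these extracts can carry broad background at 1–5 ppm, probably macromolecular, even when TSP is narrow. Each integral gains the mean background height times its window width, so weak peaks suffer most. Because the addition varies among samples, it can imitate a treatment effect. Straight baselines, normalization and longer relaxation delays do not remove it.

1. Superimpose the spectra at one scale and enlarge 1–5 ppm. Look for diverging baselines, and test whether the levels between peaks differ by group. Flat, matching baselines need no correction.
2. If background is present, preferably make fecal water from your reserves and ultrafilter it all. Rinse 3 kDa filters ten times to clear glycerol, then spin samples at 14,000 × g for 30 minutes at 4 °C.
3. If that is impractical, filter matched aliquots from both groups to guide a numerical correction.
4. Choose a width W and calculate n = W/(Hz per point). For each phased spectrum y, compute z(i) = y(i) − min[y(i−n), …, y(i+n)]. Check that the first sixteenth of z is signal-free, and subtract its mean from every point.
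5. Try several widths, beginning at 175 Hz. Small widths eat into peaks, and large ones leave background. Apply the best match to the filtered baselines to both groups.
6. Exclude the water region, which will have widened, and reintegrate. Confirm that the baselines converge, and estimate the bias from the change in integrals.

Accept differences that persist at neighboring widths and appear in the filtrates. Keep one preparation per comparison, since Bligh–Dyer gives lower concentrations and fouled filters may retain metabolites. Subtraction cannot reverse either loss. Support for this correction is limited and mostly visual, so confirm important concentrations by standard addition.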